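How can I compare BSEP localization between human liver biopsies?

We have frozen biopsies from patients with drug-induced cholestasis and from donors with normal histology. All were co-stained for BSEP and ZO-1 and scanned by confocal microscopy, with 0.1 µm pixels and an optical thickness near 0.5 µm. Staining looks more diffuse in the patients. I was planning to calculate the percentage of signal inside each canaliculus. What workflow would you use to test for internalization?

Use the BSEP signal at the tight junctions divided by that in nearby cytoplasm, excluding the middle of the canaliculus. Your percentage includes that middle, where the focal plane may catch transporter-rich microvilli or empty lumen. A low value is therefore ambiguous, which probably explains why such percentages can miss real retrieval. Dividing central by cytoplasmic signal shares the weakness. Two equally bright ZO-1 peaks, however, locate membrane within the plane.

1. Draw profiles 8 µm long and 0.3 µm wide at right angles to straight, unbranched canaliculi. Try some longer ones first to see where BSEP levels off.
2. Filter using only ZO-1. Require flat tails, peaks 0.8–2.5 µm apart with heights within 15%, and a valley under 20% of the smaller peak. Unequal peaks suggest tilt. Adjust the spacing to your canalicular widths, and expect that an automated filter may pass only a few percent.
3. Rank what remains, weighting peak symmetry and valley depth equally, and retain the top 20–30 per image.
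4. Add up BSEP from both sides in three zones. M is a 0.5 µm window centered on each ZO-1 peak, N is the next 0.5 µm outward, and F is a 1 µm window farther into the cytoplasm.
5. Compute **M/(N + F)**. Smaller values indicate more internalization.
6. Summarize each biopsy and compare groups with people as replicates, because single profiles overlap considerably.

The approach rests on limited evidence from rat liver, and its optical rationale is untested, so validate it in your material. The mean ZO-1 trace should show two symmetric peaks, donors should resemble one another, and a specimen with established retrieval should give a reduced ratio. Report the variance of the whole BSEP profile as a cross-check, especially if you draw lines by hand. Wherever disease leaves the two junction peaks unresolved, you cannot use this ratio.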